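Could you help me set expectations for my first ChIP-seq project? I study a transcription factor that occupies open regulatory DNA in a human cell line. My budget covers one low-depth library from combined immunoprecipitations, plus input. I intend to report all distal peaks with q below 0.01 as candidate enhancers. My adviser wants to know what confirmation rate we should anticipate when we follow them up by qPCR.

Tell your adviser that it could be far lower than the q-value suggests, and may differ sharply between two kinds of peak. With ETS1 in Jurkat cells, peaks within a primary T cell DNase map mostly confirm. The quarter or so beyond it, nearly all distal, mostly don't. They are likely to be largely spurious, but a tougher score threshold might clear them out equally well. Here is how to learn whether your factor behaves that way.

1. Obtain a DNase map for your line or a close relative. Divide the distal peaks by whether their best window, about 250 bp, overlaps it.
2. Plot both groups' scores before removing anything.
3. Choose around ten nonoverlapping peaks across their score range and ten overlapping ones with matching scores, so that strength cannot explain a difference.
4. Assay them in two fresh ChIPs. Call a site confirmed if its average input-normalized enrichment reaches twice the average of two negative control regions.

Tighten the cutoff if both sets mostly fail or confirmation rises with score in both. Replace the map, or use it just for labeling, if nonoverlapping peaks often confirm irrespective of score. When confirmation is confined to overlapping peaks, report only that group.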